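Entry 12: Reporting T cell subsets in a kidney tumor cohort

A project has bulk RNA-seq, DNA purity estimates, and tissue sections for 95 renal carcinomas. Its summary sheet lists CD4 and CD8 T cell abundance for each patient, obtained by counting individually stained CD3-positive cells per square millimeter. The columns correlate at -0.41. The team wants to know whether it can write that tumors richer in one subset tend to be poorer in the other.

Diagnosis: Check where the columns came from. A correlation of -0.3 or below is suspect when both were estimated from bulk expression by linear-scale least squares. In that setting, a few genes with extreme tumor expression can dominate the error and shift signal between two similar references. The remedy there is to drop the union of each tumor's highest signature gene and refit until the correlation rises above -0.3.

These columns are direct counts of stained cells. No expression fit divided a shared signal between them, so removing genes from the RNA data would change nothing. They are also densities per area, which are not forced to sum to one.

Action: Analyze the counts as usual. Review the routine staining and segmentation controls, then inspect a scatterplot for influential specimens or batch patterns. Report the correlation with its confidence interval, using a rank correlation if densities are strongly skewed. Keep the subsets separate and describe the inverse association as observed in this cohort, without claiming that either population suppresses the other.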